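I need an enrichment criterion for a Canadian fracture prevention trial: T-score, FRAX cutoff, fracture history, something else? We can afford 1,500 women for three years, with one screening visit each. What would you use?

I would enrol postmenopausal women aged 65 or older with a documented fragility fracture in the past two years, excluding fingers, toes and skull. Risk is highest soon after a fracture, which suits a three-year trial, and you can confirm eligibility from fracture clinic records before spending the visit. At screening, do DXA with lateral spine imaging and take a falls history.

The alternatives suit different circumstances:

1. Prevalent vertebral fracture is best if your endpoint is new radiographic vertebral fracture, and makes a good second entry route if recruitment lags.
2. A T-score requirement, such as -1.5 or lower, is worth adding for a bone drug. Requiring -2.5 would exclude most women who fracture.
3. FRAX of at least 20% widens the pool, but ignores recency and implies only about 6% major fracture risk over three years at the cutoff. It also ignores fracture site and number. For women whose fractures are all over two years old, multiply the major fracture probability from Canadian FRAX with BMD by 1.3 before applying the cutoff if they have had a clinical vertebral fracture or at least two fragility fractures. The factor is approximate, so check power without it too.

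Check power before committing. With 750 per arm, 80% power and two-sided 5% significance, detecting a hazard ratio of 0.70 takes about 250 women with fractures, or roughly 20% of controls. At 12 to 15%, you can detect only a 35 to 40% reduction, so use all clinical fractures as the endpoint and raise the minimum age if local rates look low.

Many of these women qualify for treatment under Canadian guidelines, so plan on an active comparator or add-on design, and allow for treatment lowering the event rate.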